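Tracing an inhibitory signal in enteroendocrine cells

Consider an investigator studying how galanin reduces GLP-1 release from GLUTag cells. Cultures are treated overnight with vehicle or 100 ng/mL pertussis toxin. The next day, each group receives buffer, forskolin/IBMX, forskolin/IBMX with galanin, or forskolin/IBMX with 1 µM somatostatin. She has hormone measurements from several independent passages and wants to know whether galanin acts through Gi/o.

An inhibitor experiment becomes hard to interpret when the inhibitor weakens the background stimulus. In GLUTag cells this happens with the Gq blocker YM-254890, which reduces forskolin/IBMX-evoked release even at 100 nM. Work with that compound is better begun with 300 nM phorbol 12-myristate 13-acetate.

Here the inhibitor is pertussis toxin, which leaves the forskolin/IBMX response intact. The investigator can keep her stimulus and analyze the measurements in the ordinary way.

After the customary look at raw basal and stimulated values, she divides secretion with galanin by secretion with forskolin/IBMX alone, subtracts one, and multiplies by 100. She does this separately for vehicle-treated and toxin-treated cultures in each passage, then repeats the calculation for somatostatin. Relief of somatostatin's inhibition shows that the overnight treatment worked.

If galanin's inhibition also shrinks consistently, the data support signaling through Gi/o. If it persists while somatostatin's is relieved, they argue against that route. If neither is relieved, she should check the toxin treatment before drawing a conclusion.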